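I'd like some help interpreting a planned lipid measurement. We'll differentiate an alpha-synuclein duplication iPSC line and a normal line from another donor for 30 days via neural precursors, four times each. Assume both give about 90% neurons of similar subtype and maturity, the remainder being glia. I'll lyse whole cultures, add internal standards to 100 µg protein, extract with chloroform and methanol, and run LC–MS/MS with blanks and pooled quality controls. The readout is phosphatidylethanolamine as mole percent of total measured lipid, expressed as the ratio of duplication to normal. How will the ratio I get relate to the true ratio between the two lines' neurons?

Your ratio should closely approximate the true ratio between the two lines' neurons. Different cell mixtures could distort a whole-culture measurement, but both of yours are about 90% neurons of similar subtype and maturity, so the glia add a small, comparable contribution. As a rough illustration, if glia supply a tenth of the lipid and resemble normal neurons in phosphatidylethanolamine content, a true ratio of 1.30 would read as 1.27. Mole percent cancels differences in the amount extracted, and shared analytical biases largely cancel in the ratio. Report it, with an interval from the four differentiations, as the difference in phosphatidylethanolamine share between these two donors' lines.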